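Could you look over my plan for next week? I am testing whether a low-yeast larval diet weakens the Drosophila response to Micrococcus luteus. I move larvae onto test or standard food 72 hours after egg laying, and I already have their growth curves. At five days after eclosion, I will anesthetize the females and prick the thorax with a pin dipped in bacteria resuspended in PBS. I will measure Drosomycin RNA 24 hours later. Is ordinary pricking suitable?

A quick comparison of the two infected groups alone could mistake a dietary shift in baseline expression or wound response for a changed response to bacteria. Include unpricked and sterile-pricked flies from each diet.

The pricking itself is fine. Aqueous wounding causes trouble in early third instar larvae, whose soft, pressurized bodies regularly expel gut and fat body, which is why they are punctured under mineral oil. Five days after eclosion, your animals will be adults, and a small prick in the rigid thorax does not force their organs out.

Go ahead with the usual procedure. Keep anesthesia brief and equal across groups, dip the pin in the same well-mixed suspension before each fly, and prick the side of the thorax to a consistent shallow depth. Use a separate clean pin with sterile PBS for the wound controls. Let the flies recover in food vials laid on their sides. At 24 hours, record deaths and collect survivors from several independent vials per group. Normalize Drosomycin to a reference transcript that is stable across diets.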